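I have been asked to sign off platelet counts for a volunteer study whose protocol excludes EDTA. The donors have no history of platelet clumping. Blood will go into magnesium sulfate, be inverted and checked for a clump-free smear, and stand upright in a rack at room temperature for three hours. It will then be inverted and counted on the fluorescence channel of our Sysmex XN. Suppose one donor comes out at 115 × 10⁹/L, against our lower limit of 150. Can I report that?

I would distrust this number if the tube had spent those hours rotating, since platelets in magnesium sulfate or citrate then clump and the count falls by about 30%. I would also expect impedance to read about 10% low in magnesium sulfate. But this tube starts without clumps, stays motionless in a rack, and is read by fluorescence. Three hours under those conditions costs almost nothing, certainly not the gap between 150 and 115. I will accept the result, apply no handling correction, and report it as low in the usual way.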